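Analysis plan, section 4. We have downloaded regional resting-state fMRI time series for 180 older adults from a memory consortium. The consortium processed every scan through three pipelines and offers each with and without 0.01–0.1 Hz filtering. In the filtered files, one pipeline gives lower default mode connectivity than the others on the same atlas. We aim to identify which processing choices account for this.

Verify that filtering happened before ranking the documented differences, because a labelled step may never have run. For each pipeline and participant, compute the maximum absolute difference between filtered and unfiltered series. Zero means the option did nothing. Then inspect power spectra, using each site's repetition time. Filtered data will show strong attenuation above 0.1 Hz.

If pipelines disagree, apply one filter to all verified unfiltered series. Compare within-participant gaps in z = arctanh(r) before and after matching, and report the change as the mismatch's contribution. Other steps remain untested explanations until varied individually.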